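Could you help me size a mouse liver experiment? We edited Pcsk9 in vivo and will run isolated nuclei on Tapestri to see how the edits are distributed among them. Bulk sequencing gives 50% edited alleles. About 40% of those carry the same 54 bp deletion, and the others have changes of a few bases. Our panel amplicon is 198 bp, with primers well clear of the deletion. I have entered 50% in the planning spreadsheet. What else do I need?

Change that entry to 30%, which is your bulk frequency of small indels: 0.50 × (1 − 0.40). Short amplicons in droplet assays can substantially under-report deletions beyond about 40 bp, however clear of the edit the primers sit. Your common allele yields only 144 bp, well under the rough warning level of 170 bp. Such products may collect too few reads per nucleus to be called.

Next, take one preparation of nuclei and sequence it both ways. Compare edited allele fractions and look specifically for the 54 bp peak. If it has shrunk, examine raw junction reads, depth per nucleus, and uncalled nuclei to learn whether the library or the caller lost it. You could also try a longer amplicon whose reads still reach the cut, although that remedy is unproven.

Set the final number of nuclei by dividing the number you need by the pilot's frequency of the desired genotype and its genotyping rate. The 30% forecasts detection from sparse evidence, so return to 50% if your pilot recovers the deletion.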